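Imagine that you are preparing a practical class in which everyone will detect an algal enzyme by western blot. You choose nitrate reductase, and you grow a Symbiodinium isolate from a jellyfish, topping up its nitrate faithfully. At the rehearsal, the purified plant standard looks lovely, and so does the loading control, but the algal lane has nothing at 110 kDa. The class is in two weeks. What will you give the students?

Give them cells that have just been fed after going hungry. Your controls say that the blot works, and these algae can live on nitrate with too little enzyme to see. The protein surges when nitrate returns after starvation. So withhold nitrogen for four days, add 500 μM nitrate as the only nitrogen source, and keep the lamps on. Collect cells three and six hours later, and extract them straight away. Strains may differ, so rehearse once more and choose whichever time reliably gives a stronger band than the starved cells do.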